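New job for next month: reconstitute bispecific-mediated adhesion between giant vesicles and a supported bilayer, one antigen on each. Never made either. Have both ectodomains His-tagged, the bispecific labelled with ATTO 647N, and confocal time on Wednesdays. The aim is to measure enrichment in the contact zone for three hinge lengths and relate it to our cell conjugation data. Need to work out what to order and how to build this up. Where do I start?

Start with the anchoring, because two His-tagged antigens can swap between nickel membranes. I'd keep one on a nickel bilayer, and biotinylate the other, cleave its tag and attach it to vesicles through streptavidin. If it isn't cleavable, buy a biotinylated version without His.

Order DOPC, DGS-NTA(Ni), biotinyl-cap-PE, a green lipid dye, streptavidin, a biotinylation kit, BSA, polyvinyl alcohol and glass-bottomed chambers, and borrow an extruder.

In week one, fuse extruded liposomes (2% nickel lipid, 0.5 mg/mL) onto freshly cleaned glass, keep it wet, and check photobleaching recovery on a dyed sample. In week two, swell vesicles with 1% biotin lipid on dried polyvinyl alcohol in sucrose, osmotically matched to your buffer. Electroformation gives cleaner membranes if you can borrow it.

In week three, coat the vesicles with excess streptavidin, then antigen, washing after each. Settle them onto the blocked, antigen-loaded bilayer with 0.1 to 100 nM bispecific, since excess inhibits bridging. Making the buffer about 5% hypertonic helps contacts flatten. Omit each antigen in turn, as ATTO 647N sticks to membranes, and include a well without bispecific. If antigen-free vesicles stain, use a more hydrophilic dye or test whether about 3 mol% DSPE-PEG2000, standing in for the cell's glycocalyx, clears them. PEG can also hinder anchoring and short bridges, so recheck both.

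Then compare all three hinges on the same Wednesday at matched antigen densities, over three preparations. Divide contact intensity by the summed free bilayer and vesicle intensities after background subtraction, and compare the ranking and concentration dependence with your cell conjugation data.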